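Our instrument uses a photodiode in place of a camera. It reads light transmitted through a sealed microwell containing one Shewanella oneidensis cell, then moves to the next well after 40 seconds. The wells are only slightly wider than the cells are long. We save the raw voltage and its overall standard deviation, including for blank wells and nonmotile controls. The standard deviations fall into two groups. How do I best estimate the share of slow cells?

Your wells are barely larger than their occupants. Such confinement can make a swimmer alternate between strong motion and lengthy lulls, whatever detector is watching. One lull could fill most of a 40-second reading, so the lower group may contain many capable swimmers.

Return to the voltages and compute the standard deviation over a moving 5-second window, divided by the blank-well value. Look for wells that change level. Pool the windows, weighting wells equally, and if two modes appear, fit two Gaussians and split them at their weighted crossing.

Next, calculate each cell's fraction of low windows. Try above 0.9 for persistently slow, below 0.1 for persistently fast, and switching otherwise, then vary these untested boundaries. Report all three shares with the reading time, and give average time spent low separately. Keep cells that resemble nonmotile controls, but state their number.

Finally, watch some wells for several minutes, since switching may depend on geometry. If the persistently slow share keeps declining with duration, report it as an upper bound and extend your readings.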